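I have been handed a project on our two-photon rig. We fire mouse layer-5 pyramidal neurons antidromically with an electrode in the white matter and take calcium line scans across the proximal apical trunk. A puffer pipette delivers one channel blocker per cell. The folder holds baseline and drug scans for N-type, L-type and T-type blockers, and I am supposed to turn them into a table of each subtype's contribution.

First I need to record the spike at the scanned spot, with the same puff of each drug. Taking 1 − drug/control assumes that spike stays fixed, and two-photon optics do nothing to ensure it. ML218 with NNC 55-0396 can lower it, so a calcium loss of roughly a third could include reduced entry through other channels. N-type block can widen it by withdrawing BK potassium current, enough to push calcium up. Not every lab sees this, so I must check our slices.

I'll use JPW1114, in separate cells if necessary, on a setup that reaches 20 kHz. I'll average about four trials in each of 8–10 cells, compare heights, and test the peak-aligned differences against prestimulus noise.

Where calcium climbs or the spike broadens within 0.5 ms of its peak, I'll repeat the puff in 1 μM iberiotoxin. Then 1 − both/iberiotoxin estimates the share during a BK-blocked spike. Where height falls, I'll mark the share unresolved and try an unrelated compound.

Until then, my table can list only drug-sensitive fractions, with a note that spike changes may contribute.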